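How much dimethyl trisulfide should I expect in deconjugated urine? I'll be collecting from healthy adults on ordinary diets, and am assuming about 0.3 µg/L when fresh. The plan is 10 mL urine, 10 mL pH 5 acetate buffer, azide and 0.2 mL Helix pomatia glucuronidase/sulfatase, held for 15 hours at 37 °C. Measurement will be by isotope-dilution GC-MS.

Best answer. Most people would worry about bacteria in warm urine, but your azide is there to suppress them. The harder part is forecasting what a crude preparation will do to a sample of partly unknown composition. The name on the bottle tells you about intended reactions, and a compound that seems unrelated to those can still emerge from others.

Dimethyl trisulfide has nowhere obvious to carry a glucuronide or sulfate, so you might expect it to stay at 0.3 µg/L and add 3 ng of standard. In practice it goes up about sixteenfold, to around 5 µg/L in your case. That spike would leave a typical sample well above a curve ending at 5:1. Sulfatase activity or secondary reactions might contribute, but the cause isn't known.

Plan around measured release, because this treatment can raise odorants tenfold or more without any conjugation site. Add about 48 ng of labeled standard after incubation (0.3 ng/mL × 10 mL × 16), and calibrate from 1:5 to 5:1. Sixteen is a rough figure from sparse evidence, so run a few individual urines first and tune the spike toward 1:1.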